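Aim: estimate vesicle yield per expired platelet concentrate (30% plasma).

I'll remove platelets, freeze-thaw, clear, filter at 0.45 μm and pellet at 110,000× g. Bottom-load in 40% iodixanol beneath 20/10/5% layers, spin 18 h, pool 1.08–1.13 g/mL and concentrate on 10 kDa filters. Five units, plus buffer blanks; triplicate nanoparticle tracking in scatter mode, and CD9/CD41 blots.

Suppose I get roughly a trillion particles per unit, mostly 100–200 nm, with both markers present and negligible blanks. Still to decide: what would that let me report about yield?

I could report a recovered yield of roughly 10^12 particles per expired unit, mostly 100–200 nm, in a density-purified fraction positive for CD9 and CD41. That is a reasonable estimate of vesicle yield for this procedure.

With 30% plasma in the starting material, I did wonder about high-density lipoprotein, since its density of about 1.06–1.21 g/mL overlaps my pool. Some could be there, along with traces of plasma RNA-binding proteins, and the 10 kDa filters would retain both. To inflate the yield, though, they would have to be counted. High-density lipoprotein is only about 8–12 nm across, and soluble protein complexes are similarly small, well below the rough 50–70 nm detection limit for biological particles in scatter tracking. Scattering at these sizes falls roughly with the sixth power of diameter, so even a large excess would not register as 100–200 nm particles. They would matter for a protein-based yield or an RNA cargo analysis, but they won't materially alter this count.

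The rest of the evidence agrees. Lipoproteins large enough to track are much lighter and should float above the pool, while dense protein aggregates should stay near the bottom. The blanks exclude appreciable particles from the medium and filters, and CD41 supports a platelet contribution.

I'll average the triplicates within each unit and report the mean and standard deviation across the five units, with unit volumes, storage ages and tracking settings.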